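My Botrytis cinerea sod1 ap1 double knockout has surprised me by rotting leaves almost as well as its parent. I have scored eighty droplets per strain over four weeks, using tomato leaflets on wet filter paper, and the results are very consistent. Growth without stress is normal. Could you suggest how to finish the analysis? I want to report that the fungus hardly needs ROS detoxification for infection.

All eighty droplets landed on detached tomato, which can largely mask this kind of defect. More repeats there cannot justify your general claim.

Run both strains concurrently on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Record lesion frequency and parent-normalised size, test strain × host, and report by host if they differ. Then see whether Arabidopsis with impaired RBOHD activation improves the mutant/parent ratio over normal plants, which would implicate host ROS.

The masking is thinly documented and unexplained, so include attached tomato to check whether detachment contributes.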